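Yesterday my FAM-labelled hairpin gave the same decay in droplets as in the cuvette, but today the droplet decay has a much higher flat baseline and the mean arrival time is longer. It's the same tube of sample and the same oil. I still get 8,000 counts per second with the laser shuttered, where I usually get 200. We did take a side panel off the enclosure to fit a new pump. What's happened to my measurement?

Room light is almost certainly reaching the detector through the gap where the panel was. Counts with the laser shuttered can't be fluorescence from your sample, and because stray photons arrive at random times, they form a flat baseline and pull the mean arrival time towards the middle of the window.

Keep the laser shuttered and watch the count rate as you try these:

- Switch off the room lights and monitors. If the rate falls towards 200, refit the panel or cover the gap with blackout material, feeding the tubing through a bent, opaque sleeve.
- If it stays high, cover the pump's display and LEDs, which may now be shining inside the enclosure.
- If it persists in darkness, unplug the pump to check for electrical pickup, and reroute its cables if that helps. Failing that, cap the detector. High counts then suggest it is warm or recovering from light exposure, so check its cooling and rest it in the dark.

Turn the detector off while you work on the enclosure, then confirm about 200 counts per second with the room lights on.

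Today's data are probably recoverable. Fit with a constant background term, or subtract the baseline before calculating mean arrival time, using only photons from within droplets. The lifetimes should match yesterday's, though weak, long components will be less precise.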